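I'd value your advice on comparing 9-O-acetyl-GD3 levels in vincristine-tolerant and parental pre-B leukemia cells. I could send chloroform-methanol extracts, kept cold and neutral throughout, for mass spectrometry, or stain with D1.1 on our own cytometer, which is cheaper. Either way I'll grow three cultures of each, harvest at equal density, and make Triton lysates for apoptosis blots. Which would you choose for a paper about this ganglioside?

Most people would worry about losing the fragile acetyl group during extraction, but the chief danger is alkali, and your extracts stay neutral.

I'm more interested in the fact that the cheaper method detects just a fragment of its target. A small recognizable feature can persist in material that everyone assumes has lost it, so nobody looks there. Fly researchers meet this with fluorescent lactate sensors, which still reveal resting differences between genotypes in fixed, dead brains, possibly because fixation retains the sensor's conformation.

Your overlooked material is the protein blot. You would expect an anti-lipid antibody to leave it empty, and so feel safe calling all cell staining ganglioside. But D1.1 binds a glycan, and proteins probably display similar ones. Flow could overstate the lipid by an unknown amount, and that amount might change with drug tolerance.

Choose mass spectrometry. D1.1 detects numerous protein bands in pre-B leukemia lysates, including one around 100 kDa attributed to sialylated nucleolin and another around 75 kDa, and 9-O-acetyl sialic acid on proteins can remain detectable after SDS-PAGE and transfer. Probe a spare strip from each culture to see your own pattern. Describe any flow data as D1.1 binding, base the ganglioside claim on the extracts, and tell the facility to omit any alkaline step of its own.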